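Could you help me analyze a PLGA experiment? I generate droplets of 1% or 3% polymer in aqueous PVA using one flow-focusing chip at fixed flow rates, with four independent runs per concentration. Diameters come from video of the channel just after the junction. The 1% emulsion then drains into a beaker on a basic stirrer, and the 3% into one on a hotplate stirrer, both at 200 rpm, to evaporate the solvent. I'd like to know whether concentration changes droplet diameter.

Your diameters arise as droplets pinch off at the chip's junction. Using different stirrer models can distort a comparison when stirring itself breaks up the droplets, but yours are formed and measured before reaching either beaker. The stirrers cannot have affected these numbers.

Go ahead with the ordinary analysis. Calculate one mean diameter per run, compare the two sets of four with Welch's t-test, and report the difference with its 95% confidence interval. You can interpret that as the effect of polymer concentration at your flow rates, with no need to repeat any runs.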